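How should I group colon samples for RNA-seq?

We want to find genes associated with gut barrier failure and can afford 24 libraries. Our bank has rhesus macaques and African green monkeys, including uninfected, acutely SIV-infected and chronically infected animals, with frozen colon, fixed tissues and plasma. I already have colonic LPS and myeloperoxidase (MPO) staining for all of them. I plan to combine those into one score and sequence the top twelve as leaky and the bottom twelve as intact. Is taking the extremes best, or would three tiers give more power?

Fix the labels first, because either split would misclassify animals. Uninfected green monkeys carry more colonic LPS and MPO than uninfected rhesus, on a par with some chronically infected rhesus, although their epithelium is unbroken and their peripheral nodes are almost free of LPS. These stains capture retention and resident cells along with leakage. Your intact group would probably be mostly healthy rhesus, while your leaky group could include healthy green monkeys. Species differences would then pass for barrier genes.

I would assign samples this way.

1. Score each marker as 100 × positive area / tissue area, taking the mean of roughly 9–12 fields at 200× for each animal.
2. Express each score as a change from the uninfected mean of the same species, and weigh it against the spread among those controls. This makes the biggest difference. Chronic rhesus samples provide your positive control.
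3. On claudin-3 sections, trace three or four stitched runs of epithelium at 100× to get 100 × damaged length / total length.
4. Stain colon with polyclonal anti-E. coli, which usually gives little signal in green monkeys despite abundant LPS.
5. Look for both microbial markers in a distant node, such as the axillary.
6. See whether each animal's plasma LPS, soluble CD14 and intestinal fatty acid-binding protein agree.

Label an animal leaky when it has raised staining, epithelial gaps and microbial products in the node. Steady high staining without gaps or spread counts as contained. Keep acute samples separate, since green monkey MPO rises briefly around days four to six while LPS stays flat.

You may find no leaky green monkeys. In that case, sequence six uninfected and six chronic animals per species and test the species-by-infection interaction. The high baseline is documented in few animals from one facility, so confirm it by staining your controls side by side before buying libraries.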